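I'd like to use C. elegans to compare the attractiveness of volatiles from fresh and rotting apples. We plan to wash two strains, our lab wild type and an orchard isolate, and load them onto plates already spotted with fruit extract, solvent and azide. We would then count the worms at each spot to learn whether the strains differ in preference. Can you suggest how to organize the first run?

Before spotting any plates, see whether your washed worms separate on plain agar. The touch-insensitive mutant mec-4(u253) clumps for about 15 minutes after washing, so your strains deserve a look. On prespotted plates, such a holdup could cut the score or merely slow arrival.

Should either strain clump, give both 15 minutes on unspotted plates, confirm that they have scattered, add extract and solvent, and follow with azide after 5 minutes. That timing is usable with dilute volatile attractants, without being proven superior. If both spread promptly, go ahead with your prespotted plates.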